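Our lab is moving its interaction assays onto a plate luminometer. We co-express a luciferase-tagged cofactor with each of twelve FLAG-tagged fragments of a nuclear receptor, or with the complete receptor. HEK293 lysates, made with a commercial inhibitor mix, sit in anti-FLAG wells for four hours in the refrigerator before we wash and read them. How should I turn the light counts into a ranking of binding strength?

Those counts can rank recovery fairly only if the fragments survive their four hours in lysate. Truncation can expose a region that invites degradation even in the refrigerator, and commercial mixes generally block the proteasome poorly. A dim well could simply have lost its bait.

Give every lysate and dilution buffer fresh MG-132 at 20 µg/mL on top of your mix. This dose is borrowed from sparse evidence on Oct4, so let a pilot decide whether you need it. Set up MG-132 and DMSO wells, and collect both liquid and well-bound protein in SDS buffer at zero and four hours. Blot for FLAG and the cofactor. Late signal divided by early signal should be close to one. If it falls short, incubate more briefly or change the inhibitors.

Read each lysate's input luminescence too, because fragments may change cofactor levels. Your score is bound counts divided by input counts, minus the same ratio from cofactor-only wells. Compare scores at similar FLAG capture. Should you later capture on DNA, pick a response element whose configuration supports cofactor binding.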